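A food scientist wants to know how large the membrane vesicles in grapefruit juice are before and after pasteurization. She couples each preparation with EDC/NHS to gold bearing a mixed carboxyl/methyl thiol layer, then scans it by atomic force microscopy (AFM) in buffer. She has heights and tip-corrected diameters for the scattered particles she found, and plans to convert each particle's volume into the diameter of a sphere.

**Why might her sizes mislead?**
This surface can flatten vesicles and roughly halve their volume-equivalent diameter, possibly through rupture or selective capture. Volume conversion cannot restore lost material.

**What should she do instead?**
Treat mica with 0.01% poly-L-lysine, 0.2% glutaraldehyde, then vesicles in amine-free buffer, each for 30 minutes followed by PBS rinsing. Expect more numerous, taller particles.

**How can she confirm the choice?**
Evidence is limited and comes from exosomes, so she should calculate (diameter² × height)^(1/3) on both surfaces and prefer whichever better matches electron microscopy of the same stock.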